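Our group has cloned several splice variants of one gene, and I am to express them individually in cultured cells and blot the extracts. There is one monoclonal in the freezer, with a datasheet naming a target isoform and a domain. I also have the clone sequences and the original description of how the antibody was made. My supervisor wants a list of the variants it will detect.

Bands arise when a protein carries the small piece of immunogen that the antibody binds. Isoform names can hide shared sequence, and a domain label can omit spliced sequence included in the immunogen, so neither settles my list. I will translate the clones, treat identical products as one, and line them up against the immunogen from end to end. Full matches are expected positives. Partial matches, including partly shared tails, stay uncertain until I blot tagged versions and see whether the monoclonal signal coincides with the tag signal.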